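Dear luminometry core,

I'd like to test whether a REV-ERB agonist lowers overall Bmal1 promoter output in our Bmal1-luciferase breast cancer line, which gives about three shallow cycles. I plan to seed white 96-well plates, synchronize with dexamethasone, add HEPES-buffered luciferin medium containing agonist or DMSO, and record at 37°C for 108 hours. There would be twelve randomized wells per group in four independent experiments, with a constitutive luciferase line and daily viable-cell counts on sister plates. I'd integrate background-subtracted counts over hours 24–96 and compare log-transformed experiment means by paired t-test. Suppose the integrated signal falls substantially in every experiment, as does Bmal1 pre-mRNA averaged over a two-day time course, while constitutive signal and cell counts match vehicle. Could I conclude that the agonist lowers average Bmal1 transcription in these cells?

What could make the wells dimmer while average Bmal1 transcription stayed the same? With a clock reporter, we first suspect timing. The agonist might shift the phase, lengthen the period or let cells drift out of step, any of which could lower a single reading. But we integrate over 72 hours, roughly three cycles, and the oscillations are shallow, so an unmatched part of a cycle contributes little. Loss of synchrony alone flattens peaks and fills troughs without lowering the mean. Since we subtract only background and do not detrend, that mean stays in our data.

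Next we can follow the light back through the chemistry. The compound could inhibit or stabilize luciferase, lower ATP, absorb light or alter luciferin availability. Those effects should also appear in the constitutive line, which matches vehicle. Slower growth or cell death would be a serious concern over four days, but daily viable counts match too. Sister plates might not perfectly reproduce conditions in the luminometer, although toxicity confined to the recording should also dim the constitutive cells.

What those controls cannot exclude is something peculiar to the reporter, such as repression at its integration site. Here the endogenous pre-mRNA helps us, because it depends on neither the transgene nor light production. It tracks transcription much more closely than mature message does, and averaging over two days protects against sampling an unlucky phase. Faster splicing could lower pre-mRNA, but would not readily explain reduced promoter-driven luminescence. We would need two separate artifacts pointing the same way. The agonist might also act through something other than REV-ERB, but our conclusion names only the compound's effect and does not claim receptor dependence.

I would go ahead as planned. With the results you describe, the risk of a false reading looks low, and I'm quite confident we could conclude that the agonist lowers average Bmal1 transcription in these cells under the conditions tested.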